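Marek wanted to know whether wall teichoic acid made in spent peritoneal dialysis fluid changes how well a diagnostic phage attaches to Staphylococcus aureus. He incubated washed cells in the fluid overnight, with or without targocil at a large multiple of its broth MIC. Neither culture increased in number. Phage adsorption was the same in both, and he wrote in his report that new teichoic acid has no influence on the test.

The conclusion is premature because Marek never established that his cultures differed in teichoic acid. His untreated cells did not multiply either, so the counts reveal nothing about inhibition. In serum, targocil can permit D-alanylated polymer to build up despite its broth potency, while first-step TarO inhibitors can stop the increase. Whether dialysis fluid behaves similarly needs checking.

He should repeat the incubation in one batch of fluid, comparing no drug, targocil, tarocin A1 and tunicamycin, with exponential broth cells as the baseline. Reasonable starting doses for the last two are 64 and 128 µg/ml, respectively, provided viability holds.

Most importantly, he should extract equal cell numbers, quantify the polymer on native gels stained with alcian blue, and assay its D-alanine enzymatically. If the fluid causes a rise, the share remaining is (inhibitor − broth)/(fluid − broth). Anything well above zero calls for another dose or drug.

Adsorption becomes interpretable after a verified block. Both TarO inhibitors should agree, and peptidoglycan should be measured as well, since tunicamycin can affect it.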